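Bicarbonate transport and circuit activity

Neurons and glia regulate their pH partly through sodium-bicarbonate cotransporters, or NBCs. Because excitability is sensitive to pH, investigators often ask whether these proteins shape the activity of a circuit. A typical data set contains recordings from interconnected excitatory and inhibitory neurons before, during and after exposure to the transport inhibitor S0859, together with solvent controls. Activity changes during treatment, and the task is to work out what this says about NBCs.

The customary interpretation credits the change to NBCs, but the inhibitor is not selective enough to support it. At a working concentration of 50 µM, S0859 can remove postsynaptic GABA-A responses in a few minutes while glutamatergic currents persist. Mature circuits should therefore become disinhibited, and immature circuits driven by depolarising GABA may quieten. Solvent controls, washout and monocarboxylate transport inhibitors cannot exclude this action. Nor can a fall in pH, since both actions may occur together.

Genetic deletion or knockdown is consequently the better starting point. Where the drug is used, four checks are needed.

First, challenge the receptors directly at the concentration, exposure time and tissue age of the main experiment. Apply 30 µM isoguvacine focally before, during and after treatment, with tetrodotoxin present to remove the influence of network firing.

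Second, obtain these responses at several voltages in whole-cell mode, with defined chloride and strongly buffered pH. Fit I = g(V − E_GABA). Changed anion gradients chiefly displace the reversal potential E_GABA, while inhibited receptors yield a smaller conductance g. Express the block as 1 − g_drug/g_baseline and judge it against vehicle rundown.

Third, if conductance has dropped, titrate gabazine to the same degree of block and repeat the activity measurement. A similar outcome shows that receptor inhibition could suffice.

Fourth, manipulate the transporter genetically and measure pH recovery, since resting pH and chloride may remain normal. A drug effect that persists in a knockout does not need the deleted isoform, though it might involve other NBCs.

NBC involvement is supported only when a manipulation that preserves GABA-A conductance reproduces the effect. Short of that, report the drug effect and name both explanations. Knowledge of the block rests on limited work in culture, so the first two checks are especially valuable in slices or at lower doses.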